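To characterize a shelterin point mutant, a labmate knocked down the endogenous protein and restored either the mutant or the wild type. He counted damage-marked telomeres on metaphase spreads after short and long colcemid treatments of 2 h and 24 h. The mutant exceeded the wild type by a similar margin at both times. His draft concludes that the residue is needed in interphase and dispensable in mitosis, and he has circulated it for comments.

The same counts could support the opposite conclusion. His reading assumes that telomeres stay protected for about the first four hours of arrest, yet that delay depends on shelterin itself. One substitution in TRF2 can apparently shorten it. If his mutant does likewise, the whole margin could be mitotic, and subtracting the early count would erase it.

He should leave the origin unassigned until he has scored untreated interphase nuclei. A workable sample is 45 nuclei per line in each of three biological replicates, including control and knockdown-plus-vector cells. Knockdown must raise the count and wild-type rescue must suppress it for a negative result to mean anything.

He should then calculate mutant minus wild-type rescue separately for nuclei and for each set of spreads. If the nuclei show an excess, the early metaphase foci may be at least partly inherited. If they show none, his 2 h excess indicates accelerated mitotic deprotection. That timing remains an inference from fixed cells, which he can check by scoring G2 nuclei and trying briefer arrests.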